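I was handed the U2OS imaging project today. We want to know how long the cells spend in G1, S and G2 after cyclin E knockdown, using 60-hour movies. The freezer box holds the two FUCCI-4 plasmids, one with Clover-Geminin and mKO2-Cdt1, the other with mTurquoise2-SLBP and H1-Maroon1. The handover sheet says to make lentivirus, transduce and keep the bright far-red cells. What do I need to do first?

Cloning comes first. Stable H1-Maroon1 can slow U2OS growth, so selecting for it could distort even my control timings. It reports mitotic condensation, and the other three colors already separate my phases. I'll confirm the map, excise it with EcoRI, gel-purify and religate the backbone, and sequence the junction before packaging. Everything left oscillates, so each vector needs its own resistance marker. At the sorter I'll reject Geminin-low cells brightest for both Cdt1 and SLBP, which are often quiescent or senescent. Evidence for the slowdown is thin, so I'll measure growth beside parental cells myself.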